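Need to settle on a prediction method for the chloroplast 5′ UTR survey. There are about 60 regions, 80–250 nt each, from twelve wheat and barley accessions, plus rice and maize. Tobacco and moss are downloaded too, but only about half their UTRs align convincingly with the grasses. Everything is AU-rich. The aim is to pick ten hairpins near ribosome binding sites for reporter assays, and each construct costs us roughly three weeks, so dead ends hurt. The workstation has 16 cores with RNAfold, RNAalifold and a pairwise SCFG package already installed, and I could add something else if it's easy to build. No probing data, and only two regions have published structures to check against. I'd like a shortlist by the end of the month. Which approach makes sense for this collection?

I would use RNAfold probabilities to find candidates and RNAalifold to rank them by conservation. Grass plastid sequences are too similar to supply much covariation, so agreement among them is only modest support.

1. Collapse identical sequences, use mature 5′ ends where known, and include 30–50 nt of coding sequence.
2. Run RNAfold -p with -T at your assay temperature. Keep hairpins overlapping or within about 30 nt of the ribosome binding site, with pair probabilities above roughly 0.8.
3. Align with MAFFT, an easy addition, and run RNAalifold -p. Include tobacco and moss only where they align convincingly.
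4. Use the pairwise SCFG as a second opinion where a homolog is about 60–85% identical, favoring stems with compensatory changes. A grammar trained on diverged homologs can add false pairs when its inputs are identical, probably because it takes conservation as a sign of pairing. Nearly identical wheat and barley sequences may have the same problem, so rely on RNAfold where those are your only partners.
5. Refold the best twenty with shifted boundaries and in the actual reporter context, since AU-rich stems rearrange easily. Keep the ten most consistent.

Run the two published regions first to catch gross errors, but don't tune settings on them. Check candidates against known PPR protein footprints too, because conservation may reflect protein binding to unpaired RNA.

Build the best three first, with disrupted and compensatory versions in parallel. If fewer than ten pass, DMS probing of the borderline regions is a better investment than weak constructs.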